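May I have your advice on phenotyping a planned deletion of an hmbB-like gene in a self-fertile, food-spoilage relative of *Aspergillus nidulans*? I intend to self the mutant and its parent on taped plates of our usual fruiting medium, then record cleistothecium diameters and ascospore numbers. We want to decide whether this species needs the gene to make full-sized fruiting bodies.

Taped plates alone could mislead you. In *A. nidulans*, hmbB deletions fruit poorly on standard plates, yet deep, unsealed complete medium yields a few full-sized perimeter cleistothecia, still with low spore viability. That is not established for other species or media, so check yours. Grow both strains in triplicate on ordinary taped, ordinary unsealed and deep unsealed plates (40–45 mL per 9 cm dish). Score size, spore count and viability at edge and centre after two and four weeks. Adopt an unsealed setup if it consistently does best, and otherwise keep taping.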